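A PCR ratio test is meant to count gene copies by comparing their amplified product with a standard's. But a variant beneath a primer can stop one copy from amplifying, and the test then returns a tidy, repeatable number that is one too low.

Plant geneticists locating mobile DNA meet something similar. Every insertion has two ends, yet deep sequencing may reveal just one, probably because neighbouring sequence affects amplification and alignment. In both cases, real DNA goes uncounted because the method recovers it badly.

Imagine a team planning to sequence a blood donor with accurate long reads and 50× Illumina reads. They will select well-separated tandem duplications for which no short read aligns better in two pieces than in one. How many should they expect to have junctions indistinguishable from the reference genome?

Like the uncounted copy or the missing end, each junction must survive a recovery process to be seen. Answering "nearly all" assumes that it always does, and so overstates sequence identity. The analogy cannot give a number, but in human data about three quarters are readily distinguishable, and only about a sixth poorly so. The former attract very few correct reads, probably through poor sequencing, though the evidence covers few genomes.

The team should reconstruct each duplicated allele accurately and ask two questions. What share of read-length windows across the junction fit better when the duplication is added to the reference? And how many real reads cross it flawlessly? A share under 0.3 marks an uninformative junction, while at least 0.5, with fewer than five flawless reads, points to sequencing.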